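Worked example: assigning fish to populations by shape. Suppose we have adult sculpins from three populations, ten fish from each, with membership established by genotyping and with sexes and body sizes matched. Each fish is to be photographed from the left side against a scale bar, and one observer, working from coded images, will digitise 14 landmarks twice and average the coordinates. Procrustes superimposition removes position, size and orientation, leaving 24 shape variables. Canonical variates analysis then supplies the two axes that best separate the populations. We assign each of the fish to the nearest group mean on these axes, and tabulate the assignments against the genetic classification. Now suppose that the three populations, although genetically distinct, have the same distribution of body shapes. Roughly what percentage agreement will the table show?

Canonical variates analysis searches for combinations of variables that make differences between group means as large as possible relative to variation within groups. It uses the known labels to do this, and it exploits accidental differences in the sample as readily as real ones.

How much room is there for accident here? Thirty fish in three groups provide only 27 within-group degrees of freedom, from which we must estimate variation in 24 dimensions. Some directions will, by chance, show almost no scatter within groups while the group means still differ. The analysis selects exactly those directions. With identical populations, the expected share of variation along the two axes attributed to group membership averages about 24/29, or 83%. The plot will therefore show three convincing clusters.

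We then classify the same fish that were used to construct those clusters. Each fish has helped to pull the axes and its group mean towards a solution that assigns it correctly. Coded images, repeated digitising and matching for size and sex improve the measurements, but none prevents this overfitting.

The table will show roughly 95–100% agreement, often with all 30 fish assigned correctly, even though the populations do not differ in shape. Fresh fish would be assigned correctly only about 33% of the time.

To estimate real performance, leave out one fish, refit the axes and means using the other 29, assign the omitted fish, and repeat for all 30. Agreement should then fall to around one third, with considerable sampling scatter. Repeating that entire procedure with shuffled population labels gives the range expected by chance. Only cross-validated agreement above that range would be evidence that shape identifies a sculpin's population.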